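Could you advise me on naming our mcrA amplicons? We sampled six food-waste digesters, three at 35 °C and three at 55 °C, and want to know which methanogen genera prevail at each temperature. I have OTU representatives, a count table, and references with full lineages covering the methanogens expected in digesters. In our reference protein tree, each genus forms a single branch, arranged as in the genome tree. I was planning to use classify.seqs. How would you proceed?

Amplicons like yours come from a gene handed down with its hosts, as your matching trees indicate, so similar sequences carry similar names. Go ahead with classify.seqs and the plain lineages. Choose the bootstrap cutoff using held-out references, report each OTU's deepest supported taxon, and compare genus proportions between temperatures, treating digesters as replicates.

When gene clades cut across taxa, as with nrfA, votes scatter and names can stall at the domain. That calls for prefixing every rank with the gene clade. Your clades already follow the taxonomy, so prefixes would add little.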